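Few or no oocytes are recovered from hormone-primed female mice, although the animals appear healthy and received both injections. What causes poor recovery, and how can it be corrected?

The likeliest cause is a mismatch between ovulation and collection. Mice ovulate about 10 to 13 hours after hCG, so collect at 13 to 16 hours, when the cumulus masses sit in a swollen ampulla. Earlier, the oocytes may still be in the follicles. By about 20 hours, the cumulus is dispersing and loose oocytes are easily missed unless the oviduct is flushed.

Next, suspect inactive hormone or poor delivery. A usual regimen is 5 IU PMSG intraperitoneally, followed 46 to 48 hours later by 5 IU hCG. Check the dilution, prepare fresh single-use aliquots, store them at minus 80 °C, and thaw just before use. Inject about 0.1 mL and watch for leakage or a skin bleb. Give hCG before the endogenous LH surge, usually by early to mid afternoon, and confirm that the room lights follow their schedule.

Age and strain also matter. C57BL/6 females generally respond best at three to four weeks, whereas adults vary with cycle stage, underweight weanlings do poorly, and strains such as A/J are inherently low responders. For an unfamiliar line, compare 5, 7.5 and 10 IU PMSG in small groups.

The ovaries are the quickest way to separate these causes. Small ovaries with a thin uterus suggest that PMSG failed or the animal was unresponsive. Enlarged ovaries full of unruptured follicles indicate failed hCG or early collection. Numerous red ovulation points mean that the oocytes were released and then missed. In that case, remove the whole oviduct with a little uterus attached, flush it with M2 through the infundibulum, and search the dissection dish in case the ampulla burst.

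For the next attempt, use fresh hormones, collect at 14 hours, and include two or three young B6 or F1 hybrid controls, which should give roughly 20 to 40 oocytes each. If only your line still fails, try priming with inhibin antiserum plus PMSG.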